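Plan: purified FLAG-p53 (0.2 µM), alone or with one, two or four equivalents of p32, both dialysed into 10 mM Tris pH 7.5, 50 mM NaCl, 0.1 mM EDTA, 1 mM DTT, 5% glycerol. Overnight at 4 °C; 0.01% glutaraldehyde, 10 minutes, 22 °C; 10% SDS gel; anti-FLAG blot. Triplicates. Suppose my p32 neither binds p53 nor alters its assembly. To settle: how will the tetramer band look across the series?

Let's start with what makes the band. We need p53 subunits to be assembled, and we need glutaraldehyde to link all four before SDS separates them. Since p32 leaves assembly alone, it could only change the band through the chemistry or the detection.

Could p32 soak up the cross-linker? At 0.01%, we have about 1 mM glutaraldehyde, or 2 mM aldehyde groups. Four equivalents of p32 is 0.8 µM, and if we allow roughly twenty amines per chain, we add about 16 µM amine. That is around 1% of the aldehyde. Even if each amine consumed several molecules, or we counted p32 as trimers, we would lose only a small fraction. To weaken the band appreciably, we would need tens of times more protein.

The buffer is a bigger sink, because 10 mM Tris and 1 mM DTT can both react with glutaraldehyde. That may lower the cross-linking efficiency and leave more monomer and dimer. However, both proteins were dialysed into the same buffer, so at a fixed final volume every tube has the same competition. It sets the baseline intensity without creating a trend.

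Might we accidentally link p32 to p53 and shift signal out of the band? At micromolar concentrations or below, unbound proteins are far less likely to be joined than neighbouring subunits held in contact. Ten minutes in dilute cross-linker should capture very few chance collisions, and p32's own oligomers will be invisible to anti-FLAG.

So we expect the tetramer band to have essentially the same position and intensity with zero, one, two or four equivalents of p32. It should run high on the 10% gel, at roughly 200 kDa or somewhat above, with any monomer and dimer bands also staying constant across the series.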